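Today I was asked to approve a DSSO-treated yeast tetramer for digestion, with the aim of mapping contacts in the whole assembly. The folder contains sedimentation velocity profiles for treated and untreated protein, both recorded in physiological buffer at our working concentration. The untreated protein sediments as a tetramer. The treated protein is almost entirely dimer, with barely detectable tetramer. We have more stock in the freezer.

New dimers would make me cautious if they had appeared on a native gel, because electrophoresis can split a DSSO-modified complex that is still whole in solution. I would then run size-exclusion chromatography before rejecting anything. These dimers, however, were measured in solution at our working concentration, alongside an intact control. No gel was involved, so I can take the dissociation at face value. There is too little tetramer to recover. I'll reject this batch and set up a fresh reaction, trying lower amounts of DSSO.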